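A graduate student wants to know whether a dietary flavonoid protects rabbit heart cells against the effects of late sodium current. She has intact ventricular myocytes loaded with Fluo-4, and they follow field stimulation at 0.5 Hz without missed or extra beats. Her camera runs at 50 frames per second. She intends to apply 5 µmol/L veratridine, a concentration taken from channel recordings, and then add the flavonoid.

Question 1. Why might her concentration defeat the experiment?

Answer. Whole-cell clamp holds voltage and internal sodium steady. In her cells, slight channel modification can lengthen depolarization and add sodium with each contraction, so the exchanger favors calcium loading. Channel potency may overstate the dose by two orders of magnitude, and the resulting hypercontracture cannot be reversed.

Question 2. How should she choose a better one?

Answer. She should begin in the nanomolar range and count unstimulated peaks in continuous recordings. Roughly 20 nmol/L can provoke them within minutes in paced mouse myocytes, but the evidence is narrow, and her species and rate differ. She should increase gradually if the rhythm stays regular, decrease if contracture develops, and keep a dose that gives sustained events in surviving cells.

Question 3. How does she then measure protection?

Answer. After baseline, each cell receives veratridine, both agents, and veratridine again, each for over two minutes. Using counts from the final 50 seconds, she computes 1 − (mean with both)/(mean with veratridine alone). A rebound in the last period argues against rundown.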